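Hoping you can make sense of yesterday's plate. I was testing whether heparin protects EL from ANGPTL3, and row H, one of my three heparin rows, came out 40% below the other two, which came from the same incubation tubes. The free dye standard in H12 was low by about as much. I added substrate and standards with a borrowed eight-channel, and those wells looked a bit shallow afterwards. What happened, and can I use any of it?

The eight-channel almost certainly under-delivered to row H, probably through a loose tip or leaky seal. The free dye doesn't depend on enzyme, so its matching drop and the shallow wells point to volume.

Drop row H, including H12 from the standard curve, and use the other two heparin rows as technical duplicates, provided your controls behaved. I wouldn't rescale H, because both substrate concentration and volume changed, and rates needn't follow proportionally.

Before repeating, dispense your usual volume of water with fresh, firmly seated tips and weigh each channel's delivery. If that channel is still low, have its seal replaced and use another pipette. Next time, check that the tip levels match and spread conditions across rows, so one bad channel can't mimic a treatment effect.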